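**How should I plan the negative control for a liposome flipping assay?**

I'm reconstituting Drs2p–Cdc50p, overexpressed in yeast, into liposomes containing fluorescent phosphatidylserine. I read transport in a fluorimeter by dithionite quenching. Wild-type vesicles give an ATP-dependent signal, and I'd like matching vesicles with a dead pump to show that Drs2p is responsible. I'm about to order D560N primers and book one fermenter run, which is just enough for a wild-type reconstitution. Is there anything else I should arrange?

**Best answer**

Order E342Q primers too, and make that your main control. D560N sharply reduces expression of both Drs2p and Cdc50p, so one run will probably leave you far short. Your vesicles would contain little complex and little of anything that accompanies it, making a flat signal uninformative. E342Q blocks dephosphorylation but retains Cdc50p and purifies in wild-type amounts. It should still become phosphorylated, so save D560N for work that requires no phosphoenzyme.

Before booking, grow small cultures alongside wild type and blot equal total membrane protein for both subunits. If both are already scarce, adjusting the purification won't recover them.

Next, purify at pilot scale and compare eluates from equal culture volumes against wild-type dilutions. Divide mutant yield per litre by wild-type yield to get r, then grow your normal volume divided by r. Do measure it, because the evidence for the shortfall is qualitative and gives no fold value.

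Reconstitute at matching protein-to-lipid ratios, check both subunits in the vesicles, and test with and without PI4P. Also confirm that the mutant fails to rescue a drs2 deletion strain.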